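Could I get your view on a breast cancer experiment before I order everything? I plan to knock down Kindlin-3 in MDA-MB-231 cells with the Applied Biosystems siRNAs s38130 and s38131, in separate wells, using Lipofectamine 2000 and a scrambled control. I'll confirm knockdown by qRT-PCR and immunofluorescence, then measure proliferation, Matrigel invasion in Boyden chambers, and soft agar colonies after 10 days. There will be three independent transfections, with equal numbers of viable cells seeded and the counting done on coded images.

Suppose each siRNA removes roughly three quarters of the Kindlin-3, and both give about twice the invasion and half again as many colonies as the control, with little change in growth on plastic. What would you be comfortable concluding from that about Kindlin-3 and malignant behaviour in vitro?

I'd be comfortable concluding that Kindlin-3 restrains invasion and anchorage-independent growth in MDA-MB-231 cells, with little effect on proliferation on plastic. That is tumour-suppressor-like behaviour in this line in vitro.

The agreement between two separate siRNAs carries most of the weight. I did wonder about them also hitting Kindlin-1 or Kindlin-2, since the genes are related. But both sequences would have to share that unintended activity and produce similar effects, and the paralogues differ enough at the nucleotide level to make that unlikely. Losing Kindlin-2 would also be expected to weaken adhesion and invasion, the opposite of your result. If a paralogue shifted in response to Kindlin-3 loss, that would be part of the mechanism, and your conclusion would hold.

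Equal viable seeding and similar growth mean that extra cells can't explain doubled invasion, and coded counting protects both readouts. The knockdown will fade over ten days in agar, but that would tend to shrink the colony difference. I'd go ahead and order.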